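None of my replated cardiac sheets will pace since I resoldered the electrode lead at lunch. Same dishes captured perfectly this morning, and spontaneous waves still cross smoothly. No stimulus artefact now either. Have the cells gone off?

Your cells are almost certainly fine. Losing the artefact straight after resoldering points to an open circuit, most likely a bad joint or a wire broken beside it. Next come a solder bridge shorting the poles, or a plug or output switch left off.

Unplug the lead, lift out the electrodes and use a multimeter. Each pin should read a few ohms at most to its electrode, even when wiggled, and the two poles should read open when dry. Remake any faulty joint, keeping solder out of the bath.

If the lead passes, check the output setting, trigger cable, isolator battery or fuse, and that both electrodes are submerged. A spare lead is the quickest way to rescue today's recordings. Return to this morning's stimulus strength before reconnecting.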